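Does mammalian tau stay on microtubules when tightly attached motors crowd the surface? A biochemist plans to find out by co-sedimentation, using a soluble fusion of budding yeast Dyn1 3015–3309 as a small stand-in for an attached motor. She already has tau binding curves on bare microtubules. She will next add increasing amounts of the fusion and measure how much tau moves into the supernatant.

Start with the simplest competition model, in which a free competitor at concentration D multiplies tau's apparent dissociation constant by 1 + D/Kd. Displacement thus depends on the competitor's own Kd. A dose that shifts tau's curve tenfold would shift it only twofold if the competitor bound ninefold more weakly.

Her fusion carries roughly that handicap. Its boundaries put the stalk helices in the weak 89:82 register, so tau could look misleadingly resistant. Raising D would increase coverage but still present the wrong conformation.

It follows that she must fix the conformation first. She should splice Dyn1 3097–3220 into seryl-tRNA synthetase's coiled coil, flanked directly by 23 outgoing and 29 returning helix residues. If the native stalk matters, she should drop four residues to give 3019–3309 (85:82), introduce K3077C/A3250C, and form the disulfide. All solutions, including the tau stock, must then lack reductant.

The ninefold figure is thinly supported, so she should measure each Kd using excess polymerized tubulin T and fraction bound = Bmax × T/(Kd + T), expecting about 1 µM for the graft. She can then plot released tau against bound fusion.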